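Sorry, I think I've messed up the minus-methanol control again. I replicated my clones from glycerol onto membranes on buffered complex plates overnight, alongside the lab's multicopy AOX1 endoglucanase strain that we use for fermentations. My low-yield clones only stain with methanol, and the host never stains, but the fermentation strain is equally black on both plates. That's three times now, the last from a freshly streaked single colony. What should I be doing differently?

You probably haven't messed up anything, as your other strains show the control is working. On these plates, a strong secretor can stain just as black without methanol. Most likely AOX1 leaks slightly once glycerol runs out, and enough protein collects overnight to saturate the blot.

Your clone results stand. Use the host, or ideally an empty-vector strain, as the negative control, a low-yield clone as the induction control, and the fermentation strain only as a staining positive. Bag the methanol plates separately too, since vapor travels.

If you need to see induction in that strain, try adding a 2% glucose plate as a repressed control. Spot tenfold dilutions of washed, log-phase cells, lift after 4 to 6 hours, and develop briefly, separately from your weak clones. You may then see glucose palest, no methanol intermediate and methanol darkest. If they still match, compare serially diluted supernatants from liquid cultures of matched density.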